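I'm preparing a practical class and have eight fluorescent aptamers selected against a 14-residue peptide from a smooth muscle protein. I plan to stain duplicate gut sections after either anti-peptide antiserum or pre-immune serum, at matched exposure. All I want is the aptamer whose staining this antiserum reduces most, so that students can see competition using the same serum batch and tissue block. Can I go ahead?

A screen like this detects only probes whose sites the competitor obstructs. Fourteen residues leave room for two epitopes, and an antiserum may attend to just one, so an aptamer on the other can stain undisturbed while being perfectly specific. Anyone wanting to call it off-target would first need to test its binding to antibody-captured peptide and try competing its staining with soluble protein.

Some of your eight may well escape in that way. But you are choosing for visible competition with this batch of serum, and an unblocked aptamer is equally unsuitable whether it binds a free stretch of the peptide or another molecule. Knowing which would not alter your ranking. Go ahead, and give the class the aptamer with the largest consistent drop against pre-immune serum.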